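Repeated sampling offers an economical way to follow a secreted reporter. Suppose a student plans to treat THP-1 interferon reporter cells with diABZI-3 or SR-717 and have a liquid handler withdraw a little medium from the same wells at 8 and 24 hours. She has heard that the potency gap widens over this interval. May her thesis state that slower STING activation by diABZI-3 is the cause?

She may call it a likely contributor. Across that interval, diABZI-3's EC50 decreases about 100-fold and SR-717's about twofold. At doses of equal effect, STING phosphorylation also peaks roughly an hour later with diABZI-3. Both statements can be made outright, but more persistent exposure or signaling might account for some of the widening too.

She should fit full curves to each withdrawal, give each EC50 ratio its sampling time, and compare onset at equally effective doses. For the explanation, she should write that the slower start is probably part of the reason.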